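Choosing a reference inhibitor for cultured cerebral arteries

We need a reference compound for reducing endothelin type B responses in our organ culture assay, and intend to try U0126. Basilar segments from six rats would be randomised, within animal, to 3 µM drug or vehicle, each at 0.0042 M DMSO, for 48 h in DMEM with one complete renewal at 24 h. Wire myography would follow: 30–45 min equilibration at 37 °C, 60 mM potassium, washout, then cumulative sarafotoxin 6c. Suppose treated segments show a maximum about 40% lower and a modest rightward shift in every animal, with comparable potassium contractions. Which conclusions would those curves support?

The DMSO is given as a molarity, and it is worth converting because two days in enough solvent can alter vascular reactivity. Neat DMSO is about 14 M, so 0.0042 M is roughly 0.03% by volume, comfortably below the 0.1% routinely used in culture. Renewing the medium does not raise that concentration, and both arms receive the same exposure. To mislead you, this trace would have to change substantially how the arteries respond to U0126, which is implausible. The vehicle segments are a sound baseline.

The curves would support the conclusion that culture with 3 µM U0126 reduces subsequent ETB-mediated contraction. Sarafotoxin 6c is a selective ETB agonist, so the lower maximum and rightward shift indicate a smaller response and somewhat lower sensitivity through that receptor. Comparable potassium contractions argue against tissue damage or a general loss of contractile capacity. Randomisation within animal controls for differences between rats, and agreement in all six is persuasive. Report paired differences in maximum and pEC50 with confidence intervals, using the rat as the unit.

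The pattern fits MEK/ERK inhibition limiting the rise in contractile ETB receptors that develops during organ culture. The curves themselves cannot distinguish fewer receptors from weaker coupling, and the shift does not establish receptor antagonism, but your choice of reference does not depend on those distinctions.

On that result, U0126 at 3 µM would be a suitable reference inhibitor for this protocol, with a reduction of about 40% in the maximal response as your benchmark.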